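A box of fly larvae on spent grain can run far hotter than one on chicken feed, yet be about as warm by harvest. Each feed heats on its own schedule, probably through microbes and larval growth, so the final thermometer reading conceals their different histories.

Aquarium water can be equally forgetful. Its bacterial community shifts under low antibiotic doses, then soon resembles controls once dosing ends, possibly because the water is replaced. In either setting, samples that agree at the end may have differed sharply along the way.

**Worked case**

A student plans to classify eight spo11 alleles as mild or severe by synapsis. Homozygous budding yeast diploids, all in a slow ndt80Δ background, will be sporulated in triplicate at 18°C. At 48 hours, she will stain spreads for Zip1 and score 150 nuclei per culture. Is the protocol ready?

Her single harvest is the final thermometer reading, and the arrest gives initially different strains time to converge. Probably because breaks keep accumulating, a mutant that normally makes only rare fragments of synaptonemal complex can finish with some in almost every nucleus. Another, equally impaired, may stay poor. She would put them in different classes.

Extra readings would reveal the history of a larval box, but her block changes the process itself, so the strains must change too. She should rebuild them with wild-type NDT80 and run pilots spanning 30 hours at the same temperature. Each should then be harvested when Red1-positive nuclei and synapsis peak. Her 150 nuclei should be chosen by Red1 staining, and the alleles classified by the proportion showing partial or full complex.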